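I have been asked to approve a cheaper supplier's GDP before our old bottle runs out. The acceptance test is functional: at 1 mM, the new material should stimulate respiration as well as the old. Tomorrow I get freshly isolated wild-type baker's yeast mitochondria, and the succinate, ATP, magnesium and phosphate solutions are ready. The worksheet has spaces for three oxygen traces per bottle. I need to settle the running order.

Whichever bottle goes first could win unfairly. Fresh mitochondria can more than double their respiration on the opening GDP trace, then gain only about a quarter for hours afterward. Shuffling the order merely changes the winner.

I will therefore log one initial old-bottle trace outside the comparison. Beginning 15–30 minutes later, I will repeat that bottle until two successive baseline-subtracted responses match within normal scatter. Only then will I compare bottles in balanced order, closing with the old one. Those repeats also check a pattern whose evidence is still narrow.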